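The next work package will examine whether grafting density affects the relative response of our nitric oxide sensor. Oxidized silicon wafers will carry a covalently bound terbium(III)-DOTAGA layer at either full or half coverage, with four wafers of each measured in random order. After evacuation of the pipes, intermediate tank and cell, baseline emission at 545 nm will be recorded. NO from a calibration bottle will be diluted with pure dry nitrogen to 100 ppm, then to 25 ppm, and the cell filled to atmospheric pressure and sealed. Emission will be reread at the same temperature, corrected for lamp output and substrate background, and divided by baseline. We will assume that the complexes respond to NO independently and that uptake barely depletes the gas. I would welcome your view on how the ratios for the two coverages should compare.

The corrected baseline is the number of emitting complexes multiplied by the brightness of each. If the complexes respond independently and the gas is not depleted, each sees the same NO pressure and has the same probability of responding at either coverage. Emission under NO is then the same number of complexes multiplied by a new average brightness, and the number cancels on division. A molecular layer absorbs too little light for inner-filter effects to disturb this.

Nitrogen deserves consideration because the baseline is taken under vacuum and nearly all the admitted gas is diluent, so any effect of it would be credited to NO. However, nitrogen does not appreciably coordinate terbium, absorb at the relevant wavelengths or quench its shielded excited state. Its refractive index is almost that of vacuum. Moisture could quench through O–H vibrations, but the gas is dry and the lines are evacuated. Even a small diluent effect would act on each complex alike, and would have to depend on coverage to separate the ratios. A nitrogen-only fill would establish the zero, but is unlikely to alter the comparison.

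Background subtraction matters more at half coverage, where the signal is about half as large. An uncorrected residual would pull that ratio further towards one, but it would need to be a substantial fraction of the terbium signal to matter, and the planned correction addresses it.

The two coverages should therefore give the same ratio within measurement error at 100 ppm, and likewise at 25 ppm, with the lower concentration giving a smaller departure from one unless the response is saturated. Half-covered wafers should show about half the baseline emission and half the absolute change, so their ratios will be somewhat noisier.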